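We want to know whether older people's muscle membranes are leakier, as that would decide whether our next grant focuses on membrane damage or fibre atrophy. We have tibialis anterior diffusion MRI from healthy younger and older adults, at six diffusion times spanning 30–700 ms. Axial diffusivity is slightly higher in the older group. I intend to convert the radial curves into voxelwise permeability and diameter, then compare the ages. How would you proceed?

The age difference in axial diffusivity (AD) could create your leakiness result by itself. Constrained random permeable barrier fits tie free diffusivity D0 to AD, and permeability is √(D0/(4τ)). Once the membrane time scale τ is bounded, permeability follows AD automatically, so it cannot justify a membrane grant.

Diameter can address atrophy, but equating D0 with AD probably biases it downward. Fit everyone's region-averaged radial curve with D0, τ and membrane density ζ unconstrained. Divide D0 by mean AD beyond 50 ms. Expect around 0.9, although this is not histologically validated and needs checking in both age groups. Set individual D0 values to the cohort ratio times individual AD, and keep τ near the regional estimates, typically 350–750 ms.

Match voxels to 100 random 1,000-curve dictionaries, with ζ of 0.1–3 and independent noise like yours, then take median matches and compute diameter as 2√(D0·τ)/ζ. Before trusting an age effect, vary D0 by ±10%, look for τ stuck at either bound, and compare with the free fits and with random draws, which also look plausible.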